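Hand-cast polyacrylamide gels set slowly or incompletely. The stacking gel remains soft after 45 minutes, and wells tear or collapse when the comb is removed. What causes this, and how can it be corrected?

The likeliest cause is deteriorated ammonium persulfate (APS). Make a fresh 10% solution, and replace the powder if it is damp or caked. Keep the solution for about a week at 4 °C, or freeze single-use aliquots. Next suspect TEMED, which oxidizes with age and should be replaced if yellow.

There may also be too little catalyst, since dilute stacking gels need proportionally more than resolving gels. For 5 mL of stack, use 50 µL of 10% APS and 5 to 10 µL of TEMED, added immediately before pouring. It should be ready in 20 to 30 minutes.

Cold and oxygen both slow polymerization. Bring the solutions to room temperature, swirl rather than vortex, and insert the comb without trapping bubbles. Check that the comb matches the spacer thickness, and rinse away any alcohol overlay and blot off the water before pouring the stack.

To distinguish these causes, put 1 mL of stacking mix into each of three small capped tubes. Use your current reagents in the first, fresh APS in the second, and fresh APS with borrowed TEMED in the third, at 10 µL of APS and 1 µL of TEMED each. A good mix should gel in about 15 minutes, so whichever replacement restores that identifies the culprit. If all three set, look for air exposure or leftover overlay in the cassette. If none does, check the recipe and try new acrylamide and buffer, degassing for 10 to 15 minutes before adding catalysts. Handle failed gels as unpolymerized acrylamide, which is neurotoxic.

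If the gel sets promptly but the wells remain fragile, use a 5% stack (0.83 mL of 30% stock per 5 mL) and draw the comb straight up, slowly, under running buffer.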